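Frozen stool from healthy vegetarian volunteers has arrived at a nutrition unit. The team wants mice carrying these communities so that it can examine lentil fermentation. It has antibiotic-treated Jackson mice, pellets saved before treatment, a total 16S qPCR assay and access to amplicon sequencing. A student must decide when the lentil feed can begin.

Gavage on two consecutive days, wait at least a week, and verify composition before feeding lentils.

**1. Why is the wait necessary?**

A gavaged community assembles gradually. Depleted Jackson mice resemble a live Taconic cage mate within about a day, but need roughly a week after faecal or caecal dosing. Frozen human stool rules out the faster route, and its timing may differ.

**2. Which measurement shows readiness?**

Sequencing does, because total copies recover even in mice given no inoculum. Using donor stool and untreated mouse samples, score each variant as log2(donor abundance/recipient abundance) + log2(donor prevalence/recipient prevalence). With adjusted differential-abundance P below 0.05, scores above 4 mark donor variants and those below −4 mark native ones. Look for many donor markers and few native markers, relative to antibiotics-only controls.

**3. Does waiting guarantee success?**

It does not. Even between mouse colonies, gavage may take in one direction while natives rebound in the other, and co-housing is an unproven fix. Pilot each donor and recipient combination, following both marker sets for four weeks.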